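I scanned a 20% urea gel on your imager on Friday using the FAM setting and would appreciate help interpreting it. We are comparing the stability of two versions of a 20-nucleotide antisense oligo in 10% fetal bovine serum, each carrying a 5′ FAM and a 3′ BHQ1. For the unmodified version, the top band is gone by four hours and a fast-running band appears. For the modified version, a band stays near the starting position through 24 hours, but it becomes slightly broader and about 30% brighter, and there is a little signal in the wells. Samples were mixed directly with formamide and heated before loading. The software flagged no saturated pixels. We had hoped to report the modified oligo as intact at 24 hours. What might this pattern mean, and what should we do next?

I wouldn't report it as intact yet. My best bet is that serum 3′ exonucleases have removed BHQ1, perhaps with a nucleotide or two, from some molecules. That can brighten and broaden the band while barely shifting it. Even intact oligo can lose most of its BHQ1 quenching in a urea gel, so a 30% rise could mean substantial trimming. Serum protein binding could also cause broadening and probably explains the well signal.

Treat samples with proteinase K and SDS, extract, and rerun on a longer gel beside untreated oligo, a zero-time serum sample and ideally an equal amount of a FAM-only version, to show how much quenching survives in your gel. If the band sharpens and matches time zero in brightness, protein binding or loading variation is likelier, though gel brightness alone can't exclude trimming.

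For a quick check, dilute formamide-free zero and 24-hour incubations into ordinary buffer, where BHQ1 still works, and compare fluorescence, using a complete digest as reference. A substantial rise supports cleavage. Confirm by LC-MS before claiming that it remains full length.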